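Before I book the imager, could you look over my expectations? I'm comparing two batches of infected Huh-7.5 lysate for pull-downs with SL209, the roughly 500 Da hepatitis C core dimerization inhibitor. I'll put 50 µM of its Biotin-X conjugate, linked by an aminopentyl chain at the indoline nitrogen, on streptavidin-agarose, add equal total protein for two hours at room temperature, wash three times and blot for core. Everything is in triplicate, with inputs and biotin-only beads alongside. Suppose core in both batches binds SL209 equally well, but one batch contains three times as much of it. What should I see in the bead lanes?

The biotin and linker are a sizeable addition to a 500 Da compound and could change its affinity. However, both lysates meet the same probe, so any loss should lower both recoveries by the same factor. It would matter only if capture fell to background, and a flexible spacer makes that less likely. Your biotin-only lanes will show whether there is enough margin.

Saturation would not cancel, because it would compress the richer batch more. But typical streptavidin-agarose portions hold roughly a nanomole of probe, whereas your lysate probably supplies picomoles of core or less. Even with much of the probe inaccessible, each batch should give up about the same fraction of its core. Equal total protein also keeps competing host material similar. Just rinse away unbound conjugate before adding lysate, so that it cannot compete.

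Core also self-associates, so a higher concentration might improve retention through the washes. That would require its oligomeric state to shift markedly over a threefold range, and with equal binding in the two batches, there is little reason to expect much distortion.

You should see a core band at about 21 kDa in both SL209 lanes, roughly three times stronger for the richer batch, with little or none on biotin-only beads. The inputs should show the same ratio, so background-subtracted bound signal divided by input should be about equal. Use an unsaturated exposure, and read the stronger band as more core rather than tighter binding. Go ahead and book the imager.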